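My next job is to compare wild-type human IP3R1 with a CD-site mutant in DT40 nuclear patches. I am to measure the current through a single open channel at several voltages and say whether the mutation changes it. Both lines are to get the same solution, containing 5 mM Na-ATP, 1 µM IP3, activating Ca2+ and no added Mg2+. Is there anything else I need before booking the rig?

Would the ATP matter? It would if I were asking how well high Ca2+ inhibits this mutant, since 5 mM Na-ATP can cover up that defect. Then I'd want 100 µM as my main condition.

But my measurement is the height of an opening, which doesn't depend on how often the channel opens. I just need plenty of clean events in matched solutions, and this recipe provides them. I'll keep 5 mM ATP, measure fully resolved openings at each voltage and compare the two current–voltage plots.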